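Two substances that stop at the same place on a gel tend to be reported as one. Biochemists, for example, follow the attachment of the protein LC3B to membranes by watching a fast-moving band. Yet an unattached intermediate can run there too, so a reaction that attaches nothing may appear to work.

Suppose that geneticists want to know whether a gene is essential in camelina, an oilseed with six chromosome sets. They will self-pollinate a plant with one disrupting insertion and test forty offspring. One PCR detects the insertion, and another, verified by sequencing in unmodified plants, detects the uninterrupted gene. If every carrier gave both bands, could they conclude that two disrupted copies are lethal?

Their "uninterrupted" band, like the LC3B band, has a second possible source. Camelina's other ancestral genomes carry similar genes, which the test may ignore while its ideal target is available, then amplify at the same size once both target copies are disrupted. The supposedly dead plants could be growing in the tray.

The geneticists should sequence that band from the carriers themselves. If it consistently bears a related gene's distinguishing letters, that plant probably has two disrupted copies and survives them. If every band comes from the intended gene, suspicion shifts to the insertion, which might have deleted or rearranged nearby DNA. They should then check both its ends and test an independent insertion before calling the gene essential.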